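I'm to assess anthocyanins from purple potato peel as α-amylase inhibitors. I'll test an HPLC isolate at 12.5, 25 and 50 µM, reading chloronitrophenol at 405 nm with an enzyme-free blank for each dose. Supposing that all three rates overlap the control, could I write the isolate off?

Each increase in dose also puts more sample into the liquid I'm reading. If a sample amplifies the product's signal, that gain could offset the slowing at every dose, and blanks with no product would never show it. A flat series might thus make me reject peel that does inhibit amylase.

Black carrot preparations can conceal inhibition in this assay over this range, for reasons still unproven. Findings elsewhere are mixed, and potato may differ, so I could only call the result inconclusive until I'd checked it without optics.

I'd use the calorimeter at 37 °C, with 1 mM substrate and a single injection of enzyme to 5 nM, comparing 0, 25 and 100 µM isolate. Lower initial power and a longer reaction, with similar total heat, would mean inhibition. Seeing that only at 100 µM could be a dose effect. Seeing it at 25 µM too would make me judge potency by calorimetry.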